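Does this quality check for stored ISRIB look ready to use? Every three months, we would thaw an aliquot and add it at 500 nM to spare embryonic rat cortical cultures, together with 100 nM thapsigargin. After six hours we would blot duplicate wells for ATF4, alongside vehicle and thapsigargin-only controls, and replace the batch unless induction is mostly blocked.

A potency test assumes that good material will move the chosen readout in the chosen cells. Since a drug's effects can differ from one cell type to the next, a failure may reflect the cells and say nothing about the vial.

With ATF4 as your readout and neurons as your cells, you could end up throwing out one sound batch after another.

At those doses, active ISRIB can leave a nearly full ATF4 band in cortical cultures while partly rescuing neuronal translation. No one has established why, and experience varies between labs.

Do the routine check in HEK293 cells, where the same treatment blocks ATF4. On the first run, treat your neurons in parallel, adding thapsigargin plus 2 µM GSK2606414, a PERK inhibitor, to confirm that their ATF4 can be lowered. If the aliquot works in HEK293, keep the batch even if the neuronal band persists.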